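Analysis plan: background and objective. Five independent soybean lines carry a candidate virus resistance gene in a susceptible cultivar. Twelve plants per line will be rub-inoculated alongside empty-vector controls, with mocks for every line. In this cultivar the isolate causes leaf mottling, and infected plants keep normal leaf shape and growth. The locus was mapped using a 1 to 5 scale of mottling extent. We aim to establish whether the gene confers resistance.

Reusing a mapping scale can conceal resistance when it merges several symptoms and one of them persists despite a large fall in virus. In this material mottling is the only symptom, and the scale measures it directly. We will therefore retain the mapping scale as the primary outcome.

An assessor unaware of genotype will grade every plant against the corresponding mocks at two, three and four weeks. The three-week reading will be primary, and the others will describe onset and durability. Each line will be compared with empty-vector controls by a Mann–Whitney test, with Holm adjustment across the five lines. We will report medians and individual plant scores.

Virus will be quantified in young leaves at three weeks, with fold reduction expressed as control load divided by line load. We will conclude resistance if independent lines have lower grades and less virus, and do so again in a repeat experiment. Lower grades with unchanged load will be reported as suggesting tolerance. A negative result will prompt checks of the splice isoform and protein accumulation.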